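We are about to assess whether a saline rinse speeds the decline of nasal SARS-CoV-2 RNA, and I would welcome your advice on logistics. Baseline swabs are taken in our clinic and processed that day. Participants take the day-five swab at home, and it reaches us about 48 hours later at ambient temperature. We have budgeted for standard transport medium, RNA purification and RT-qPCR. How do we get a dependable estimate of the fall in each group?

Change the collection liquid first. Only your follow-up swabs spend two days exposed to nasal RNases, so any degradation would be counted as recovery. No treatment at receipt can undo it.

1. Make identical tubes for both visits in advance, bringing 20 µL of 20 mg/mL proteinase K to 1 mL with nuclease-free water. Water alone keeps the enzyme working, so participants can store kits indoors. Date them to expire two weeks after filling.
2. Have each swab dropped directly into the solution, and allow at most three days before processing.
3. Without loosening the lid, give each tube 30 minutes at 37°C and another 30 at 75°C, then purify. Maintain infectious handling until you have validated inactivation in your heater.
4. Pilot the scheme, because its stability is only lightly documented. Add intact virus, at moderate and barely detectable levels, to new and stored tubes with and without nasal fluid. Extract after zero, one and three days at your warmest shipping temperature, alongside a commercial stabilizer reference. Estimate fold loss as 2^ΔCq, and then confirm with paired patient swabs.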